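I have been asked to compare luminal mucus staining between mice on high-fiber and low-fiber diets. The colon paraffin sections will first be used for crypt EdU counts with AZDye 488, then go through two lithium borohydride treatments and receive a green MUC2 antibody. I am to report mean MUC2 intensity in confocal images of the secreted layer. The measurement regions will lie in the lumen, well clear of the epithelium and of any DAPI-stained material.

Green gets used twice here, so I should think about what the first round leaves behind. In mouse intestine prepared this way, nuclei with clicked AZDye 488 will still be bright after both treatments. If I were scoring a green marker in nuclei or whole cells, that could give me false double positives. I would then choose another color, or image and bleach the antibody before clicking.

But which pixels go into my number? EdU sits in DNA, and my regions contain only secreted mucus. The labeled crypt nuclei are far outside them. Shed cells in the lumen are left out too, since the regions avoid everything that takes up DAPI. The leftover fluorescence will be visible elsewhere in the picture without contributing to the mean I am asked for.

The EdU counts are also fine, because they come from images taken before MUC2 is applied. I gain nothing by buying another conjugate or rearranging the rounds. I will stain as planned, hold the acquisition settings constant across diets, and report background-subtracted MUC2 intensity for each mouse.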